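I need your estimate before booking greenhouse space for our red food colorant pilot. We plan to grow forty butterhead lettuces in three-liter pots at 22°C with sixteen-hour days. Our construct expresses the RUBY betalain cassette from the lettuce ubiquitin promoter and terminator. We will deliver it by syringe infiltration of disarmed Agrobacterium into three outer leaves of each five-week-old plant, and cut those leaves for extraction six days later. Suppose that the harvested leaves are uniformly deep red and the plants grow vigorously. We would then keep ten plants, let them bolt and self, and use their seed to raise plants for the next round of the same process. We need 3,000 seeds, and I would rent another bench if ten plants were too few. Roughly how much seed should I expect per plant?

What does each plant have to deliver? You need 3,000 ÷ 10 = 300 seeds per plant.

What would an ordinary butterhead give? Lettuce pollinates itself readily, and each flower head sets roughly 10 to 20 seeds. If I allow a modest 100 to 300 heads for a potted plant, at 15 seeds each, I get 100 × 15 = 1,500 to 300 × 15 = 4,500 seeds before losses.

Could RUBY reduce that? Betalain synthesis draws on tyrosine, so I would wonder about fertility in a stable transformant expressing it throughout its flowers and seeds. Here, though, expression is transient and local to three leaves, which you remove after six days, well before flowering. The shoot tip that makes the flowers should remain untransformed, however red those leaves become.

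Does it matter that the seed won't inherit the construct? No, because you are repeating the same process and will infiltrate the next generation afresh.

Might the treatment itself weaken the plants? Disarmed Agrobacterium causes no galls, three outer leaves are a small loss, and the vigorous growth you describe argues against lasting damage.

Will they flower and set seed under your conditions? Sixteen-hour days encourage bolting, and 22°C is below the temperatures that usually impair seed set. A tight head can slow the emerging stalk, but butterheads are soft and generally let it through. Three-liter pots will limit plant size, which I have allowed for in the head count.

Could ordinary losses use up the margin? If I take my lower figure and lose half to shattering and poor germination, ten plants still give 1,500 × 0.5 × 10 = 7,500 usable seeds.

I would expect roughly 2,000 seeds per plant, or about 2,000 × 10 = 20,000 in all. That could be off by a factor of two or three depending on the cultivar, but I am very confident that you will clear 3,000. Keep the ten plants and don't rent another bench.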